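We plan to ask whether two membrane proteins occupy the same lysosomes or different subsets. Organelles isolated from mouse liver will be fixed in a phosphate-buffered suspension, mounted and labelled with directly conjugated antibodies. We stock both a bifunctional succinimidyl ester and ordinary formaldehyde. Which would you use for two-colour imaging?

What catches my attention is that your particles can meet while the chemistry is acting. Preserving a specimen can alter its layout, as when muscle set in resin yields X-ray spacings well below those of fresh tissue. For you, the corresponding distortion would be two different lysosomes becoming one spot, making separate subsets appear to overlap.

Formaldehyde does clump suspended nerve terminals, even when used briefly in the cold and quenched, while the ester EGS adds no visible clumping. For lysosomes this is only a suspicion, but I would pilot the ester first, provided yours is EGS.

Use 2–2.5 mM for ten minutes in amine-free buffer, then 50 mM glycine. Leave the sample on positively charged glass for an hour without spinning. Negatively charged terminals attach this way, but confirm that your lysosomes do and that both antibodies work. Compare dispersion with unfixed and formaldehyde-fixed aliquots at equal loading. Finally, minimise pelleting and delays, and mix separately dyed aliquots before processing to expose aggregates from any source.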